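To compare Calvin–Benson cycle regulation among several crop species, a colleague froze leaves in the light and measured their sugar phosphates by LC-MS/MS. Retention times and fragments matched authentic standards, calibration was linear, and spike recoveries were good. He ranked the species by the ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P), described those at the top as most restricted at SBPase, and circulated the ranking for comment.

These quality checks show that the peak was quantified well, but they cannot show that it belongs to the working cycle. An idle SBP pool would pass them all, as would a compound sharing its retention, mass and fragments. Signal that takes up no label from ¹³CO₂ can inflate the ratio about twofold in cassava and severalfold in maize, whereas Arabidopsis and tobacco have not shown the problem. Such uneven bias could reorder the ranking.

Each species needs a ¹³CO₂ time course, spanning ten seconds to sixty minutes at ambient CO₂ and its usual light and temperature. After correcting for natural abundance, he should look for SBP that remains unlabelled while its product, S7P, is heavily labelled. Where that happens, he should multiply each metabolite's total by the fraction of its molecules carrying any label at the plateau, recalculate the ratio, and present both rankings. The correction is an estimate that assumes full turnover of the active pool and none elsewhere.

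Until then, he should mark the ranking as unvalidated and claim only those species differences that remain when SBP is omitted.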